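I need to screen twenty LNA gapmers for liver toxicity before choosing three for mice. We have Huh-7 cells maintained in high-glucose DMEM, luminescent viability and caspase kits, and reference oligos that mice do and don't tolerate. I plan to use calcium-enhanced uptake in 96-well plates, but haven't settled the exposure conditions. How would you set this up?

Best answer: You'll be picking winners by an absence of harm, so ask whether your conditions would let harm show. A well-supplied system can conceal a defect that becomes obvious under metabolic pressure. Cholesterol-fed zebrafish larvae, for instance, show consistently dark, fatty livers only after about two days without food, possibly because fasting moves fat into the liver.

Your maintenance medium is the equivalent of the fed state. It supports enough glycolysis for Huh-7 cells to withstand mitochondrial damage, a probable part of gapmer toxicity. Even with good uptake, you could send a hepatotoxic sequence into mice.

Dose in galactose, where death and caspase activation can be much clearer. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. Low-glucose DMEM won't do. Titrate to 2–3 µM, pilot two to five days, and normalise to oligo-free wells in that medium. Few sequences support this approach, so set thresholds from your references, and accept only runs in which they separate and untreated cells stay healthy.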